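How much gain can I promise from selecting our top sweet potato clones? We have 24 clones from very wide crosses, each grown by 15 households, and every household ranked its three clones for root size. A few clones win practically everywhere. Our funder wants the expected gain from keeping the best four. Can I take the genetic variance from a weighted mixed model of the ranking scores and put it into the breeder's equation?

Best answer: Not yet, because you could seriously undersell your clones. Expected gain is selection intensity × accuracy × genetic SD, so any shortfall in that SD carries into the forecast.

A clone that wins practically everywhere shows that it is better, but not by how much. Its score has a vast error variance, and your weighted model all but ignores it. Habitual losers suffer the same fate, leaving a spread that looks too narrow.

Fit Thurstonian scores with residual variance one, compute their quasi-variances q, and plot q against score. If the ends shoot upward, distrust the REML variance obtained with weights 1/q. Dropping those clones would only trim the spread again.

Then simulate your allocation at several true SDs, including some well above your estimate, and analyze the simulated ranks identically. See which could have produced your result. Around 30 households per clone are generally enough below a genetic-to-residual SD ratio of two, whereas higher ratios may take more than 100.

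There is no general correction factor. Give the funder your four best clones now, and forecast gain, in residual SD units, once replication is adequate.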